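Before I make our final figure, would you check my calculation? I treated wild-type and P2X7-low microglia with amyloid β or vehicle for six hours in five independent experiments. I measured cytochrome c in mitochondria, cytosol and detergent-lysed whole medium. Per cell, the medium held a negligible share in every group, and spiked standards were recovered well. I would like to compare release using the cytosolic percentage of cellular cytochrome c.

Your calculation is suitable for these data. It becomes misleading when cells export released cytochrome c, as microglia appear to do in microvesicles during long amyloid β exposures. P2X7-dependent loading can then distort the ranking, and you would compare each line's mitochondrial loss against its own control.

Your whole-medium measurement settles that concern. The detergent would have opened any vesicles, and you found negligible cytochrome c outside the cells in every group.

Put the cytosolic signal C and mitochondrial signal M on equal cell equivalents, and calculate 100 × C/(C + M) for each sample. Subtract the matching vehicle value to obtain the release caused by treatment. Within each experiment, subtract the P2X7-low response from the wild-type response, then report the mean difference in percentage points with a confidence interval across your five experiments.

Include the usual evidence that your signals are in the linear range and your cytosol is free of mitochondrial markers. Mention the medium measurement in the legend, and make the figure as planned.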